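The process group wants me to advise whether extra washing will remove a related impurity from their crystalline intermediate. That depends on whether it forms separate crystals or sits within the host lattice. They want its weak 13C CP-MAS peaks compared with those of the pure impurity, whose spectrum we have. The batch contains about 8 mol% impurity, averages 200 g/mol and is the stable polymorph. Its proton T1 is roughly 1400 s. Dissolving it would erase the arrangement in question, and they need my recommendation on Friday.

My advice will be worthless unless I can see those peaks. As received, the sample allows one scan every half hour, and I could easily mistake an undetected signal for an absent phase.

The most useful thing I can do is dope it with copper(II) chloride in a dry ball mill. No co-crystallization is required. A T1 this long can drop to a second or so without a change of polymorph, probably through spin diffusion to the paramagnetic centres. With sensitivity proportional to 1/√T1, that offers a gain of around thirty. I can't count on cautious hand grinding for anything comparable.

Today I will run powder diffraction and split off a reserve. The dose of anhydrous CuCl2 is the powder mass × (134.45/M) × x/(1 − x). With M = 200 g/mol and mole fraction x = 0.016, my 300 mg portion takes 3.3 mg. It gets 30 minutes at 30 Hz, completely dry.

Afterwards I will overlay the new diffraction pattern on the old. Besides new phases and an amorphous background, I must watch peak positions, because milling might move impurity into or out of the host. If anything differs, I will go back to the reserve and lower the intensity.

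Tomorrow I will run saturation recovery with log-spaced delays from 0.01 to 30 s, plus several lasting many minutes. A poorly doped phase would be suppressed by rapid scanning and could mislead me. If recovery drags, I will extend the milling or raise the dose, then recheck diffraction and line broadening. The overnight spectrum will use a delay of 1.3 × T1.

Shifts distinct from the pure impurity's would support incorporation, making washing unlikely to help. However, this preparation has little precedent and can fail with fragile or copper-reactive solids. Even matching patterns won't prove that the impurity's distribution survived, so I will wash and assay some untreated powder before signing off.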